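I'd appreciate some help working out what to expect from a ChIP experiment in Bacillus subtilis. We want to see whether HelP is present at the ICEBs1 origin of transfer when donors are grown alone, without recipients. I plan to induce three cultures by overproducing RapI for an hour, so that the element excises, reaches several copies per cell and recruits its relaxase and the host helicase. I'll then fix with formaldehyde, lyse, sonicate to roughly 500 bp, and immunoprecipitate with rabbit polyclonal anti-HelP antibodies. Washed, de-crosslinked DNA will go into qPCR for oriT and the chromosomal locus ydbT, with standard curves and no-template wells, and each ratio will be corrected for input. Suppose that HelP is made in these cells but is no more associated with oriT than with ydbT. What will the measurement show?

Let's start with what the qPCR counts, which is amplifiable DNA that survives the washes, however it got there. Without preferential HelP binding, we still recover some of both loci through background sticking and any general association of HelP with DNA. If the element has five copies for each copy of ydbT, we get roughly five times as much oriT in the precipitate. But the input has the same fivefold excess, so our correction removes it.

Could the antibodies favour oriT for another reason? The relaxase and helicase are sitting there, and replication produces single-stranded DNA coated with Ssb. Cross-reaction with one of these could give enrichment that survives input correction. However, it would need to recover about as much oriT as the entire background just to double the ratio. That requires appreciable recognition of a particular unrelated protein, and nothing here suggests that an antiserum against HelP has it. General stickiness towards DNA acts on both loci and largely cancels. An induced helP deletion would be a useful specificity check if we saw enrichment, but we have no reason to predict that artefact.

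So we should expect an input-corrected oriT to ydbT ratio of about one in all three cultures, meaning no enrichment. Both loci will probably amplify, with similarly low percentages of input recovered, while the no-template wells stay blank. The raw oriT signal will be several times higher simply because there are more copies of the element.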